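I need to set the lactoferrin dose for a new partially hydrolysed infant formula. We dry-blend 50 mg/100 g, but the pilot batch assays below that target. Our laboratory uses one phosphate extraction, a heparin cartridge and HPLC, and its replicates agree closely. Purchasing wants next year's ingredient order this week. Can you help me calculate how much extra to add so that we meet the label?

Measure how much of a known addition your assay recovers from this formula before changing the dose. A preparation that consistently misses half the protein can give excellent replicates and persuade you to double your order.

Spike the powder with 50 mg/100 g and calculate percentage recovery as 100 × (spiked result − unspiked result)/50. Run your current preparation alongside two pooled extractions in warm 0.2 M phosphate at pH 8. Plain buffer is often adequate, but experience with hydrolysed formula varies widely between laboratories, and the cause has not been established.

Should recovery stay under 90%, use phosphate at pH 6.0 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, allowing two or three extractions at your content. Heparin tolerates that urea concentration. The additives perform best together and less well towards pH 8, although only one laboratory's work supports this, so recheck your spikes.

Then reassay the batch. Investigate any remaining shortfall, including blending and denatured protein, and base the overage on confirmed manufacturing and storage losses.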